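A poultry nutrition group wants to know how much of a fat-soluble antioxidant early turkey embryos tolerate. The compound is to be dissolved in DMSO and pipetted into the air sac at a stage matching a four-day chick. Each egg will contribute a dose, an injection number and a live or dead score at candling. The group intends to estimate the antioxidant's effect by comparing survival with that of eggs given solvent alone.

Each live score arises when an embryo survives background hazards, the dosing procedure and the compound. During dosing, the air sac is on top, and the young embryo floats up beneath it. It probably remains near concentrated DMSO until the egg is laid down.

Let b be background survival, h(t) the chance of surviving the procedure with t minutes upright, and c(d) the chance of surviving dose d. Assuming independence, survival is b × h(t) × c(d). Dividing treated by control survival gives c(d) only if h matches between groups.

Injecting everything and sealing afterwards makes t depend on injection number, so h need not cancel. A long, equal wait would cancel, but would endanger every group. Therefore t should be both uniform and close to zero.

The procedure follows directly. Prepare the sealant in advance and intermix treatments. Dose one egg, close it and place it horizontally within seconds, then begin the next. Keep that orientation during incubation.

Harm from a few upright minutes is an uncontrolled observation in chickens, and h is unknown for turkeys. Run solvent-only and uninjected eggs first to see what the procedure costs.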